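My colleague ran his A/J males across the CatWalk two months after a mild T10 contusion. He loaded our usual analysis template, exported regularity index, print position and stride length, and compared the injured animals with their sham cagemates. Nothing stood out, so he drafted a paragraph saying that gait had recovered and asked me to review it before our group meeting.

Reanalyze the recordings for girdle support, with four-paw support as the secondary outcome, before claiming recovery. The template relies on measures that already look impaired in healthy A/J mice. Expect regularity of about 50%, displaced prints and short strides in the shams themselves. A mild lesion can disappear against that background while still changing which paws carry the body.

For each uninterrupted run, add the time on the forepaws alone as a pair to the time on the hindpaws alone as a pair. Divide by the analyzed duration and multiply by 100. Do likewise for time on all four paws. Average at least three runs per mouse and compare the groups two-sided, then adjust for speed, since slowing down increases multi-paw contact.

Look at the Basso scores as well. A lingering open-field deficit would suggest that the template missed something.

This advice has a slim evidence base, and the outcomes are being changed after a first look. Label the reanalysis exploratory and confirm it in the next cohort.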